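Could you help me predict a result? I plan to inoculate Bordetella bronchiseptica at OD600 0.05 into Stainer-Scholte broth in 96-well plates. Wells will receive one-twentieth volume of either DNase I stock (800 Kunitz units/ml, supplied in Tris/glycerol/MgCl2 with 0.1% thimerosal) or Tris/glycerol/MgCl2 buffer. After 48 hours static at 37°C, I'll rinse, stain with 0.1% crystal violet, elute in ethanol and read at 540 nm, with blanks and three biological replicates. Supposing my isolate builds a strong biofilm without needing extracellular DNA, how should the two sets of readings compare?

Your comparison relies on the two additions differing only in DNase, so I checked what else they deliver. Tris, glycerol and magnesium are matched, but only the enzyme stock contains thimerosal. A twentyfold dilution gives you 40 Kunitz units/ml of DNase and about 0.005% thimerosal, or 50 µg/ml.

The enzyme itself is unlikely to harm growth, because it cannot reach the chromosome of an intact cell. Thimerosal is another matter. That concentration is within the range used to preserve products against bacterial growth, and well above the few micrograms per millilitre or less that typically inhibit susceptible bacteria. Thiols in the broth may bind some of the mercury compound, but I would not expect them to rescue a dilute inoculum exposed from the outset. Your blanks will not correct for this.

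I therefore expect strong staining in the buffer wells and much lower readings, probably near blank, in the DNase wells. It would look like a requirement for extracellular DNA even though your isolate has none. Use preservative-free DNase, or remove the thimerosal by buffer exchange, and read OD600 before rinsing. A buffer control containing 0.005% final thimerosal would confirm the cause. With preservative-free enzyme, the two sets should read about the same.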